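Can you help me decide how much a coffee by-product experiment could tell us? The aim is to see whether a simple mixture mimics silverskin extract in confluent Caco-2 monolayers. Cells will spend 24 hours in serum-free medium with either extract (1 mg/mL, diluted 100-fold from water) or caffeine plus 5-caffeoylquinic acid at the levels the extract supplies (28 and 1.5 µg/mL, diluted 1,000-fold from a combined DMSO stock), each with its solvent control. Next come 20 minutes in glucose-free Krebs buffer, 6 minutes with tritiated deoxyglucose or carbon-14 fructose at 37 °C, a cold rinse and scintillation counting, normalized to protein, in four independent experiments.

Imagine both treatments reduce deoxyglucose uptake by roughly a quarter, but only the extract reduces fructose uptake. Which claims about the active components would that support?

Your treatments arrive in different vehicles, which work out to 1% water and 0.1% DMSO. Confluent Caco-2 cells tolerate both well for 24 hours, and each treatment is compared with its own solvent control, so any small vehicle effect is already accounted for. You can attribute the pattern to the treatments.

For deoxyglucose, caffeine plus 5-caffeoylquinic acid would be sufficient, at the extract's concentrations, to reproduce its effect. That makes them plausible active components, although it doesn't establish which one acts, whether they cooperate, or whether the extract depends on them.

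For fructose, the pair would be insufficient. Something else in the extract is needed, acting either alone or with them. Support this by directly comparing the two treatments' control-normalized effects across your four experiments. The split is biologically reasonable, since fructose enters largely through GLUT5, which handles deoxyglucose poorly.

You could therefore claim that the mixture partly mimics the extract. Testing each compound alone would clarify the deoxyglucose effect, while fractionating the extract would help locate the fructose activity.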